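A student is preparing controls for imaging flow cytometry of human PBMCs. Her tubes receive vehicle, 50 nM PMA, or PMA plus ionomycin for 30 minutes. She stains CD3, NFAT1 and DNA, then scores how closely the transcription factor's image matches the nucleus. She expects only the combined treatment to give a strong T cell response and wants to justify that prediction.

The prediction follows from tracing each reagent to the molecule being measured.

1. PMA mimics diacylglycerol and activates protein kinase C, which can drive IκB kinase. An assay of IκBα and phospho-p65 would therefore show essentially all T cells responding to PMA alone at 30 minutes. Assuming a need for ionomycin would underestimate that response.
2. Her antibody detects NFAT1. In resting T cells, this protein is phosphorylated and mostly cytoplasmic, so its image matches the DNA image poorly.
3. The score rises when calcineurin dephosphorylates NFAT1 and allows it into the nucleus. Calcineurin needs elevated cytosolic calcium.
4. Ionomycin supplies that calcium rise, whereas PMA alone does not appreciably do so.

Her measurement thus depends on the calcium branch, and the conventional prediction holds. She should use the combined treatment as her positive control and expect PMA alone to resemble vehicle. To analyze it, she should gate focused, single CD3-positive cells and subtract the vehicle's median nuclear similarity score from each treatment's median, donor by donor.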